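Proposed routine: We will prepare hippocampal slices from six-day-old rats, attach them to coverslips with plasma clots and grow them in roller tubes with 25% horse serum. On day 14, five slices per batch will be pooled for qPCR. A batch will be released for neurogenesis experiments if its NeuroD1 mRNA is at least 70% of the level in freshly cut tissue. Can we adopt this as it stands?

Reviewer's comments: An acceptance test must be able to fail a bad batch. This one relies on an association seen in normal development, and applies it after two weeks of artificial conditions. If those conditions keep a marker expressed when the underlying activity has stopped, good and bad batches will look alike.

There is specific reason to doubt NeuroD1. In mouse interface cultures, its bulk mRNA can sit near the starting value for two weeks even as granule cell production falls about 90%. The suggestion that maturing cells leave it switched on has not been tested. Rat roller cultures may differ, but if they don't, you would release batches that have nearly stopped making neurons. Settle this before adopting the routine.

1. Collect pools at cutting and on days 1, 3, 7 and 14.
2. Assay DCX and Hes5 alongside NeuroD1. In untreated mouse slices, those two roughly halve by day 3 and later reach 20–30%, which is only a starting expectation for yours.
3. Expose sister slices to BrdU for 48 hours from day 0, 7 or 14, and count BrdU/Prox1 cells after another 14 days.
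4. Drop NeuroD1 if it holds steady while the counts fall, and set the release threshold using a transcript that declines with them.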